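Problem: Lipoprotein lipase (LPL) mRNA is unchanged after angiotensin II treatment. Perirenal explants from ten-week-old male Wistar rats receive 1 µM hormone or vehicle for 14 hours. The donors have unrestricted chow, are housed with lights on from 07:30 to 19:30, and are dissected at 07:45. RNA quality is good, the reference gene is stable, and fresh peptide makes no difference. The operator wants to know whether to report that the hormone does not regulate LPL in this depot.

Likely cause: The fat was removed too early in the animals' day. Tissue harvested around lights-on can remain unresponsive throughout treatment, however well the donors ate. Sensitivity appears to follow phospholipase C β4 (PLCβ4), whose protein is plentiful from the middle of the light period until dark.

Remedy: Move euthanasia to six hours after lights-on, which here means 13:30. Queue further animals just afterward. Supply chow even in transport cages, because a 12-hour fast can erase the benefit. Hold preincubation constant and exclude inguinal fat, where the hormone raises LPL.

Verification: The best hour is not firmly established, so run lights-on and 13:30 donors, each with its own vehicle control. Subtract reference Ct from LPL Ct to obtain ΔCt, then vehicle ΔCt from treated ΔCt to obtain ΔΔCt. Test ΔΔCt directly between the groups.

If the problem persists: Measure PLCβ4 in fat frozen at dissection, and treat explants with 10-100 nM phorbol myristate acetate. This bypasses PLCβ4, so a fall in LPL indicates that the later steps still work.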